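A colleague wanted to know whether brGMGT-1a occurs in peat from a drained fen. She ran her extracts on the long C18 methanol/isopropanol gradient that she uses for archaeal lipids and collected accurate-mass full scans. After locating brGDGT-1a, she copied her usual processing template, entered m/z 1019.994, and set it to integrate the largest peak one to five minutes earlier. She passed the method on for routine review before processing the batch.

The window needs to move before this batch is processed. The template suits isoprenoid GMGTs, which run ahead of their unbridged counterparts. The best starting expectation for brGMGT-1a is a pair of peaks trailing brGDGT-1a by about 0.4 and 0.7 minutes. As written, the method could report an absence or integrate the wrong compound.

She should re-extract at about 3 ppm, inspect the brGDGT-1a tail and the minute after its apex, and then survey the whole chromatogram. Choosing the largest peak is also unsafe, because brGDGT-1b has exactly the same mass. Each candidate needs a product ion spectrum, in which a bridge shows itself through suppressed loss of a whole alkyl chain.

Peat may contain a different isomer mixture, and the offsets are known only from marine material on one method. She should therefore check her assignments and timing by running a characterised brGMGT-containing extract in normal and reversed phase. She can then total the confirmed peaks across their proton, ammonium and sodium adducts and normalise to an internal standard.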